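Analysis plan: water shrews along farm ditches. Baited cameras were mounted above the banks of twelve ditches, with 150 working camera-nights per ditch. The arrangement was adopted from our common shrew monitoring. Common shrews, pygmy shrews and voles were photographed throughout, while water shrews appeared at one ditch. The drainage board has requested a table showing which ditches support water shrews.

Blank ditches will be classified using the water shrew's own detection rate. Records of its smaller relatives confirm that the cameras function, but a resident water shrew might seldom visit them.

At several ditches independently known to be occupied, we will alternate our cameras with licensed live trapping, removing camera bait while traps are open. Comparisons of these methods have had mixed outcomes elsewhere, so this check will decide which we prefer. We will also log traps filled by other species.

For each method, p will be independent water shrew detections divided by working trap-nights, with camera events separated by ten minutes. Every blank ditch will be listed with its chance of detection if occupied, P = 1 − (1 − p)^150. We will repeat this with Poisson limits on the count and with uncertain images included.

Where P falls below our chosen 95%, the entry will read "inconclusive", implying neither absence nor rarity. Resurveys will use the better method for at least ln(0.05)/ln(1 − p) trap-nights, spread across stretches and sessions because patchy or sparse populations make that figure optimistic.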